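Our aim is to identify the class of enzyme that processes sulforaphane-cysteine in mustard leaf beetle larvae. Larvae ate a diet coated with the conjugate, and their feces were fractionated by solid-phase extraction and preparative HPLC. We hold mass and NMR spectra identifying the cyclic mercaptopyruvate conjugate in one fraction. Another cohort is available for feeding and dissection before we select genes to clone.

The isolate cannot establish transamination, because a nitrogen-retaining 4-amino analogue can convert into it during workup.

1. Our first priority is LC-MS of fresh, uncleaned extract alongside precursor-free controls. We will monitor [M−H]⁻ at 295.025 for the earlier-eluting amino form and 296.009 for the hydroxy form, then remeasure after each purification step.

2. We will feed [¹³C₃,¹⁵N]cysteine conjugate, expecting gains of four and three daltons respectively. Retention time will separate the products at nominal m/z 299. We will also check m/z 297 and 301, where the amino form's ³⁴S isotopologue overlaps the cysteine conjugate.

3. We will test tissue extracts for oxygen and keto acid dependence, following both products over time.

4. Retention of ¹⁵N will direct us toward amino-oxidizing enzymes, including L-amino acid oxidases. Keto acid dependence, with no amino form even in fresh samples and short incubations, will direct us toward aminotransferases.

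Because the precedent is one beetle species with no identified enzyme, any oxidation step will be marked as proposed. We will state that hydroxy amounts may include converted precursor.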